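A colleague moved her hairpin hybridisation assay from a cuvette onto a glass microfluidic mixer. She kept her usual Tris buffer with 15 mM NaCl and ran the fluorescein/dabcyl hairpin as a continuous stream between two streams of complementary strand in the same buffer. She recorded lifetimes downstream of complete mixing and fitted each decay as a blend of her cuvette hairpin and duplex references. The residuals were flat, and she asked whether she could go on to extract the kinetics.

All three streams are aqueous, so the DNA never meets an oil boundary. That decides whether her buffer needs a second look. When a labelled hairpin is enclosed in droplets carried by perfluorodecalin and perfluorooctanol, low salt can alter its decay despite having no such effect in a cuvette, and 150 mM NaCl is the sensible starting point. That effect is associated with the droplet interface, which her mixer does not have.

She was right to keep 15 mM NaCl. Raising it would change the hybridisation rate and break the link with her earlier measurements.

She should continue with F = (1−α)F_start + αF_product, convolved with the response of the chip's detection system. Both references stay fixed, each with amplitudes summing to one, and α gives the duplex fraction. As usual, this assumes that the hairpin conformers exchange much faster than they react. She can convert position to time using the flow speed in the observed stream and fit her rate law to α. The flat residuals give no reason to add an intermediate.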